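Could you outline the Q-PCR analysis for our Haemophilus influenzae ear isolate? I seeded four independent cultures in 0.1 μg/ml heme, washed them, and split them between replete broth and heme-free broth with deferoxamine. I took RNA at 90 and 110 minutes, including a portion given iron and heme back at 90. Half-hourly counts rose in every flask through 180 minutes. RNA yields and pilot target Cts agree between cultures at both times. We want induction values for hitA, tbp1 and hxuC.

You can analyse the samples you have. A low-heme seed causes trouble in strains that tolerate starvation poorly. In those, even a small fall in counts after harvest casts doubt on RNA taken at the peak, and the seed needs more heme. Your cultures were still growing 70 minutes after the last harvest, and their transcripts are reproducible. Keep the seed at 0.1 μg/ml and proceed as follows.

1. Treat the RNA with DNase and reverse transcribe the same amount from each sample. Prepare controls without reverse transcriptase to reveal any remaining genomic DNA.

2. Run a dilution series for each primer pair, covering the three targets, gyrA and ompP2. The calculation below assumes that the efficiencies are similar and close to 100%.

3. Amplify the samples in technical duplicate or triplicate, with no-template controls. Keep matched depleted and replete samples on the same plate, and check that gyrA is stable between treatments.

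4. Average the technical wells. For each sample, calculate ΔCt as the target Ct minus the gyrA Ct.

5. Within each culture and time point, calculate ΔΔCt as the depleted ΔCt minus the replete ΔCt. The fold change is 2^(−ΔΔCt), so a ΔΔCt of −3 would mean eightfold induction.

6. Look at the overall pattern. Expect hitA, tbp1 and hxuC to rise severalfold or more during depletion and to fall in the portion that received iron and heme again. Expression of ompP2 should change little.

7. Calculate the mean and confidence interval from the four ΔΔCt values, then convert them to fold changes. The independent cultures are your replicates.

State the seed concentration in your methods, because anyone comparing this isolate with another will need to know whether both were prepared alike.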